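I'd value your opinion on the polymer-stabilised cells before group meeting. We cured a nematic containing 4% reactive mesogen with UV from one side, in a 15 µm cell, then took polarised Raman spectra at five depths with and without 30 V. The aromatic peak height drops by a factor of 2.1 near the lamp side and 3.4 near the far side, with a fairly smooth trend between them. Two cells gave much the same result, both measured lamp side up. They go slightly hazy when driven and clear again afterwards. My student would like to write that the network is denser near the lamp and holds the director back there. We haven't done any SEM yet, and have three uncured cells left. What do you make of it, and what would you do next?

Your student's explanation is plausible, but I wouldn't write it yet, because distance from the lamp is also measurement depth. Switching changes the refractive index and distorts the focus, and the driven haze attenuates deeper signal. Neither cancels in an off/on ratio, so the trend could be optical.

First divide each aromatic peak by a polarisation-insensitive band of the nematic (625 cm⁻¹ in 5CB), checking that this band stays constant as you rotate the polarisation on an aligned, untwisted cell. Only a trend that survives beyond the noise supports different reorientation.

Then flip a cured cell and repeat the scan. If the smaller drop stays with the lamp side, the asymmetry is real. If it stays with the objective side, it's optical.

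If it's real, measure one uncured cell as a control, keeping the laser power low, then cure another through the opposite substrate. A higher switching threshold near the lamp would support stronger anchoring, and SEM after washing out the nematic would test density. For group meeting, call it a reproducible depth dependence with normalisation and a flip test pending.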